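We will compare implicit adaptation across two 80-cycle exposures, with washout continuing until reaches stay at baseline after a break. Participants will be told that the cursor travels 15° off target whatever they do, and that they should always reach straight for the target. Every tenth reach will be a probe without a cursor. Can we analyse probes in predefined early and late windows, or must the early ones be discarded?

Most readers will worry about carried-over adaptation, but your washout criterion covers that. The subtler issue is that interleaved probes often depend on shutting a process down, and incomplete shutdown passes for signal. In neural tracing, for instance, a supposedly silent receptor gene probably lets tracer into cells that are then miscounted as connected. With an ordinary rotation, quickly recalled aiming probably seeps into early probes and imitates implicit savings.

That requires a strategy to seep in. Your participants know that they can't steer the cursor, and have the same goal on every reach, so they have no compensating aim to drop when a probe arrives.

Keep the early probes. Average within each window for each participant, and compare exposures with paired, two-sided tests.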